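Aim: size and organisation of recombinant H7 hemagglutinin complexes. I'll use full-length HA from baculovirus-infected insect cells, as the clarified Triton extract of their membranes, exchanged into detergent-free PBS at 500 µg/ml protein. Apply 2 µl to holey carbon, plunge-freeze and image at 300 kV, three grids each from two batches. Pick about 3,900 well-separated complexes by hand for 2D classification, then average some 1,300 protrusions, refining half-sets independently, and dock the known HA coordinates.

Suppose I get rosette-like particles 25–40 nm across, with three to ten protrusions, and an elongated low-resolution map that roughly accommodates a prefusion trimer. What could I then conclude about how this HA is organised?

Following your HA from the cell to the grid, I can't find a step that separates it from other membrane proteins. Triton solubilises them together, clarification removes insoluble debris, and buffer exchange removes detergent. Your 500 µg/ml is therefore total protein, of which HA may be a minority.

The most troublesome companion is baculovirus GP64, which is abundant in infected-cell membranes. It is also a membrane-anchored, elongated trimer, with a length broadly similar to HA's roughly 13 nm ectodomain. When detergent is removed, its hydrophobic anchors can cluster just as HA's do, giving GP64 rosettes or mixed particles with host proteins and lipid. A few percent contamination would hardly matter, but here it could be a substantial share of the spikes you pick. Hand picking and classification of only 1,300 protrusions are unlikely to separate them reliably. Independent half-sets will agree because both contain the same mixture, and a low-resolution rod can roughly accommodate HA whatever its identity. A mixture of cleaved and uncleaved HA matters much less, since their prefusion shapes are nearly identical at this resolution.

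Detergent removal also creates the arrangement you measure. Rosette size and spike number depend on how anchors and residual lipid and Triton aggregate, and choosing well-separated particles leaves out the larger clusters.

You could conclude only that this extract forms 25–40 nm rosettes with elongated protrusions. Some probably contain HA, but you could not assign the spike counts or map to HA, establish its prefusion state, or infer its organisation in membranes. Purify HA in detergent first, by specific affinity or ion exchange combined with lectin chromatography, since lectin alone also captures GP64. Check purity by stained gel and GP64 immunoblot or mass spectrometry, then remove the detergent. Anti-H7 Fab decoration and a matched extract from cells infected with virus lacking HA would establish which spikes are yours.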